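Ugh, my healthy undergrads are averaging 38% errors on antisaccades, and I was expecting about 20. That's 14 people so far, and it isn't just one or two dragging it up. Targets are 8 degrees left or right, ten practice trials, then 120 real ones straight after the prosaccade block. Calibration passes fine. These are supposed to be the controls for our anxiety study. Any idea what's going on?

My best bet is carryover from the prosaccade block, with too little practice to establish the new rule. A shift across all 14 points to the procedure, so plot errors in bins of 20 trials. If they start high and fall, add a break, fresh instructions and about 20 practice trials with feedback, and have people explain the rule back.

If the rate is flat, look at timing. A gap of around 200 ms between fixation offset and target raises errors considerably, and predictable onsets or instructions stressing speed add to that. Plot pooled accuracy against time from target to saccade. Early errors followed by a high plateau suggest reflexive glances, whereas a low plateau suggests rule lapses. Error timing varies between setups, so check it against your own prosaccade latencies. If the errors look reflexive, remove any gap, jitter fixation between 1 and 2 seconds, and give accuracy equal emphasis.

Scoring is the other candidate, even with good calibration. Inspect about 30 error traces. Real errors usually travel well toward the target and then reverse. If you see tiny movements or early guesses, score the first saccade over 2 degrees and exclude latencies under 80 ms, which might rescue your existing data.

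Pause recruitment and pilot any change on five people. If everything checks out and the rate stays high, it is still usable, since rates vary widely between protocols. Controls and anxious participants need the identical version, though, so changing the task makes these 14 pilot data.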